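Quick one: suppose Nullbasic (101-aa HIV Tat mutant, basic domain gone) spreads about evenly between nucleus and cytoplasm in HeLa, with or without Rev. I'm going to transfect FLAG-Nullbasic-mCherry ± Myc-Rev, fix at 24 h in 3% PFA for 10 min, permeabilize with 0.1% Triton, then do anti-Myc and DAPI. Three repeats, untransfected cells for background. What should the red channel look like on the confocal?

The red channel reports mCherry's own fluorescence, so it shows where the fusion sits without depending on antibody access. PFA crosslinks soluble proteins in place, mCherry stays fluorescent through a ten-minute fix, and 0.1% Triton afterwards should leave most of the fixed protein where it was.

The tag is bigger than Nullbasic itself, so it's reasonable to ask whether it could change the distribution. The whole fusion is only roughly 40 kDa, though, which is small enough to equilibrate through nuclear pores well within your expression period. mCherry is also monomeric and has no targeting signal, so there's little reason for it to favour either compartment.

You should therefore see diffuse red fluorescence across the cytoplasm and nucleus of transfected cells, with a nuclear-to-cytoplasmic mean intensity ratio of roughly one in a section through the middle of the nucleus. Use DAPI to draw that boundary. There should be none of the bright nucleolar accumulation associated with wild-type Tat, because that depends on the basic domain, and the nucleoli may look a little darker than the surrounding nucleoplasm.

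Brightness will vary a lot from cell to cell, as usual with transient transfection, and untransfected cells should show only faint background. On your assumption, the red pattern will look essentially the same in Myc-Rev-positive cells as in cells without Rev, across all three repeats.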